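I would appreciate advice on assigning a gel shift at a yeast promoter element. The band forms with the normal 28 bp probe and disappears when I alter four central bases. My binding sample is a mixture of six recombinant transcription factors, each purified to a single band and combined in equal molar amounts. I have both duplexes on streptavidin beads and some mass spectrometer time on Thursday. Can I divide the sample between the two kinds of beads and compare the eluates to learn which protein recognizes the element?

A side-by-side pull-down is the usual choice, and its weakness shows in extracts, where hundreds of sticky proteins obscure a factor that also turns up in the control. There you would move each supernatant onto fresh beads of the other type, clearing both samples and depleting the control of factor. Your sample, however, consists of six purified proteins. There is no crowd to hide the answer, so go ahead with one pass.

1. Match the DNA loading of the beads, and put the mixture in your gel-shift buffer with a little poly(dI-dC).
2. Save some input, then incubate equal portions with each bead type for about an hour in the cold.
3. Wash both the same way, elute with increasing salt, and find the activity by gel shift.
4. Measure all six proteins in that fraction and the corresponding mutant fraction. Judge by enrichment, since a trace on mutant beads does not disqualify a protein.

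Finally, test the enriched proteins from your individual stocks against both probes. If several are enriched, try them together too.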